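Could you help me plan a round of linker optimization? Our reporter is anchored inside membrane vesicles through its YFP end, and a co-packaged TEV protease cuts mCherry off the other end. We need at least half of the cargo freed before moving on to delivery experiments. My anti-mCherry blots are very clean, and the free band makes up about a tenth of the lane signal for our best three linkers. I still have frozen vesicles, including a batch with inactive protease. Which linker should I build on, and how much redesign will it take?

Free mCherry can give far less blot signal per molecule than the fusion it came from, even when both bands are sharp and unsaturated. A tenth of the signal is compatible with half the cargo being free, so you may already meet your target. Settle that before you clone anything.

First, rerun the frozen samples and detect the YFP side with anti-GFP. For each antibody, calculate P/(P + U) from the product and uncleaved bands. A mismatch exposes bias. A match is less reassuring if the two fragments are close in size, because they might be lost equally.

Second, load the same amount of your inactive-protease batch, and calculate 1 − U(active)/U(inactive). If the precursor drops by much more than the product rises, suspect missing mCherry signal. This estimate is noisy at low cleavage and also counts general degradation.

Third, try digesting some solubilized reporter to completion. Run it beside an equal amount of undigested material on the sample membrane. The relative response is k = P(fully cleaved)/U(uncleaved), and the corrected fraction is P/(P + kU). If k were 0.1, your 10% would become 53%. If k were near 1, your original reading would stand. Use your own value, since the evidence for this effect is narrow and its cause is unproven.

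Fourth, confirm the answer without a transfer. Permeabilize fresh vesicles and image how much mCherry leaves, using uncleaved and fully cleaved controls to set the scale. Cut cargo can escape while the anchored precursor stays.

Then choose your linker from the corrected values and the release measurements. Test all three, because raw ratios can follow the broad trend while putting individual constructs in the wrong order. Take forward any that clears one half, and redesign only if they all fall short.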